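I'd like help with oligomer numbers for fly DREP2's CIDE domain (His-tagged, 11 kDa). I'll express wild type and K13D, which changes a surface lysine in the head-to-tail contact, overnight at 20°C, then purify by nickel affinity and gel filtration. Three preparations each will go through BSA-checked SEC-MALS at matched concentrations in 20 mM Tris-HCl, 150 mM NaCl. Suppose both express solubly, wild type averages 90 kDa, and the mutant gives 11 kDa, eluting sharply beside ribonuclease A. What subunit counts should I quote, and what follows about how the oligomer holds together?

The masses give you 90/11, or about eight subunits, for wild type and one for K13D. Since MALS measures mass independently of shape, an elongated oligomer won't distort that arithmetic. However, head-to-tail contacts can build open-ended chains or helices, so 90 kDa may be an average over several sizes. A flat mass across the peak that holds at different loadings would be needed to claim a discrete octamer.

You might also wonder whether the charge reversal simply unfolds the domain. That is unlikely here. The lysine is on the surface, the mutant is soluble, and it elutes sharply beside ribonuclease A, a compact 13.7 kDa protein. An unfolded 11 kDa chain would elute appreciably earlier or aggregate. A subtle local change remains possible, but nothing suggests misfolding.

I would quote wild type as averaging about eight subunits at your stated concentration and buffer, and K13D as a monomer. It follows that the head-to-tail interface containing K13 is required for assembly under these conditions, consistent with charge complementarity holding neighbours together. Any other contacts are too weak to sustain even a dimer on their own at that concentration. The masses alone won't distinguish a ring from a short helix.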